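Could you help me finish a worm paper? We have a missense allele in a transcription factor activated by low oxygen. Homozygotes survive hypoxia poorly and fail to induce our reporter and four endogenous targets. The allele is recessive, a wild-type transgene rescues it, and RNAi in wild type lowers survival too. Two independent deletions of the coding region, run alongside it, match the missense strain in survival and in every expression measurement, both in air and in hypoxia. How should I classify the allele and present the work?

Call it a recessive loss-of-function allele, and describe the factor as required for hypoxic induction of the targets you measured.

The time to hesitate over that reading is when a missense allele of a signal-controlled factor has only recessiveness, rescue and RNAi survival behind it. A protein trapped in a repressing state can satisfy all three, and it gives itself away by doing more damage than having no protein at all. Your allele matches two deletions in every readout, at rest and under stimulus. Removing the protein altogether improves nothing, so there is no extra harmful activity to explain. You can write this up in the normal way.

1. Define the lesions. Give the substitution, the deletion endpoints and the outcrossing history of each strain.

2. Present the heterozygote and transgene data. These establish that the allele is recessive and that the defect belongs to this gene. Say whether rescue was complete or partial.

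3. Plot survival for wild type, the missense strain and both deletions together. Show independent biological replicates and give confidence intervals for the differences, so readers can see how close the match is. Include the RNAi and its vector control as supporting evidence.

4. Show the reporter and each endogenous target in air and in hypoxia. Normalize everything to wild type in air, which keeps both basal expression and induction visible. To test for lost induction, use the genotype-by-oxygen interaction on log expression values.

5. Base the statement about normal function on the deletions, and confine it to the targets and conditions you examined.

Suitable wording would be: "The missense allele behaves as a null in all assays performed. The factor is required for induction of these genes and for normal survival in hypoxia." You need no further strains to support those claims.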